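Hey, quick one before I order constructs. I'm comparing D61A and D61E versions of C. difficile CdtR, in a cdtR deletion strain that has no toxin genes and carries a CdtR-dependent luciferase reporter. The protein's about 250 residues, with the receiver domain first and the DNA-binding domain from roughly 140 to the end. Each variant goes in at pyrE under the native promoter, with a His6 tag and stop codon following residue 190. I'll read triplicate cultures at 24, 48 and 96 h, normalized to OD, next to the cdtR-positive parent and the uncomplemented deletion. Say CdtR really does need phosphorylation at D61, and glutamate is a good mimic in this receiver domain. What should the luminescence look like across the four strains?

Check that stop codon before ordering. Your DNA-binding domain runs from about 140 to 250, so ending at 190 removes roughly 60 residues, over half of it. The remainder is very unlikely to fold or bind DNA, whatever sits at position 61. Any interference from the His6 tag hardly matters once that domain is gone.

Order full-length versions, plus an identically tagged wild-type complement, which also checks the tag. Then D61E should restore substantial signal while D61A stays near background.

As currently designed, only the parent will give strong luminescence. D61A and D61E will both match the deletion at all three times, telling you nothing about phosphorylation.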